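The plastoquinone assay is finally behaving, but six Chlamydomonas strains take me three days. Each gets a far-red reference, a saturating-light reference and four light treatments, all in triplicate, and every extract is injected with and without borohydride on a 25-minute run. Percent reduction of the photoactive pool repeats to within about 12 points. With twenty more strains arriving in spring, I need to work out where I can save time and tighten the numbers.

I'd drop the paired injections first. Measure oxidised PQ at 255 nm and plastoquinol by fluorescence (290/330 nm) in one run, calibrating each separately. That cuts 15 instrument hours per strain to 7.5 and removes error between injections. Validate against borohydride on one strain.

If pigments obscure the UV peak, keep the pairs and try a shorter core-shell C18, aiming for 12 minutes.

For precision, report plastoquinol over total PQ first, which avoids reference error. Treat the photoactive percentage as an index, keep values above 100% and match exposure times, since minutes of moderate light can exceed the saturating reference, probably through exchange with stored PQ.

To tighten the index, concentrate on the references. Run five of each, match chlorophyll per filter, and quench under the treatment light. Reinject one extract after your longest queue time: if plastoquinol falls, store extracts at −80 °C and load small, chilled batches.

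In spring, screen with both references and your two most informative treatments, including a control strain in every batch.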